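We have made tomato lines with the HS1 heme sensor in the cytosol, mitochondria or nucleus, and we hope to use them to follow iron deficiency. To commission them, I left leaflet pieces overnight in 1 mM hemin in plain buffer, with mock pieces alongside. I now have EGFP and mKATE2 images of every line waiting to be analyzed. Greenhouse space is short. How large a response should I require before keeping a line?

An HS1 image reflects heme that reaches the sensor inside the cell and quenches its EGFP. Hemin supplied to leaf tissue without surfactant may leave even the cytosol unchanged, probably because it enters poorly. Discard nothing on these images, since a sound line could look unresponsive.

Make the leaflets change their own heme. Treat age-matched pieces with the precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours in the dark. Treat others for 24 hours with the synthesis inhibitor gabaculine at 0, 125, 250 and 500 µM, or more if necessary.

Compare summed EGFP divided by summed mKATE2 with each line's mock. Keep cytosolic and mitochondrial lines whose ratios fall with ALA, rise with gabaculine and do not track expression at baseline. Nuclei barely respond to either compound, so this test cannot disqualify your nuclear lines.

The evidence comes from tobacco and Arabidopsis, and labs disagree. Check tomato by including hemin and its vehicle in the same run.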